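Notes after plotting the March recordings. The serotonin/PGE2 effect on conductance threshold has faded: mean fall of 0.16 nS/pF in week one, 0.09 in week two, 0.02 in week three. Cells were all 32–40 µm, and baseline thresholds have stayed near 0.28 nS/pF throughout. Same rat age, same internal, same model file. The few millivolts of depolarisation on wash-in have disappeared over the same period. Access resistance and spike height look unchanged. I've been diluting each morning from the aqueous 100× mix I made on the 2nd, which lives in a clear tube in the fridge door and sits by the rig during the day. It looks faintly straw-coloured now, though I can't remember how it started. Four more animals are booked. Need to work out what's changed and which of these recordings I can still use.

My best bet is that the mix has degraded. Serotonin oxidises in light, which fits the straw colour, and PGE2 keeps poorly in water. Stable baselines and the lost depolarisation both point to the drug.

- I'll make single-use frozen aliquots, serotonin in water and PGE2 in DMSO, then dilute just before use and protect from light.
- On the next animal, I'll compare fresh mix, old mix and vehicle. If fresh also fails, I'll check perfusion with dye, then try new powder.
- All baselines remain usable. Week one is provisional until fresh mix matches it, while weeks two and three can't estimate the effect. I'll exclude by date, regardless of response, and report that.

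The other three animals can wait until fresh mix works, if the bookings can move.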